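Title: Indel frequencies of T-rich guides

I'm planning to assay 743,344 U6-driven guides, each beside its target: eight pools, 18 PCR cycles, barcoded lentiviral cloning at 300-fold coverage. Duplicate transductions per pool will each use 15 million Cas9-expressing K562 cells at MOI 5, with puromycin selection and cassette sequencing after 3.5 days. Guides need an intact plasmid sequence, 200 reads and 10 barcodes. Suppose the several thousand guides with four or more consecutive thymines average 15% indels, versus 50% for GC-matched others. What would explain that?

Your U6 promoter is transcribed by RNA polymerase III, which terminates at runs of thymines. Four cause partial termination, and five or six are much more effective, so these spacers should yield less full-length guide.

If that reading proved wrong despite good coverage and agreeing duplicates, I would look for a sequence-specific error shared by both. The adjacent target carries the same T run, so polymerase slippage or ambiguous alignment could distort indel calling, which your read and barcode thresholds wouldn't reveal. But slippage generally adds apparent indels, the opposite of your result. A filter that discards homopolymer changes could hide real edits, but it would have to lose about 70% of them across the group, including targets whose run lies well away from the cut. That is unlikely.

Random sampling in such a large library is the other candidate. Each pool holds about 93,000 guides, and 15 million cells at MOI 5 give roughly 75 million integrations, or 800 per guide per transduction, following 300-fold cloning coverage. A guide scraping through with ten barcodes could be uncertain by roughly 15 percentage points, but averaging several thousand guides reduces that to well under one point. Your gap is 35 points.

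The likeliest explanation is premature Pol III termination, leaving less functional guide to load Cas9 and therefore less editing by 3.5 days. The remaining 15% fits partial read-through, and I would expect editing to fall further as the run lengthens. The penalty reflects U6 expression, so it needn't apply to the same guides delivered as synthetic RNA.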